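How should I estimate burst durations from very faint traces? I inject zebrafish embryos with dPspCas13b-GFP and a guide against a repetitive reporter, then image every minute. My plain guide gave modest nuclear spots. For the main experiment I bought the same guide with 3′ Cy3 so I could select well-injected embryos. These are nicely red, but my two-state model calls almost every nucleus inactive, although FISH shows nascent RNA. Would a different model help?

Replace the guide before fitting anything. In a PspCas13b guide, the 3′ end belongs to the direct repeat, which the protein has to recognize. Cy3 there can eliminate labeling, so your "off" states probably reflect a failed probe. Smoothing or changing the model cannot recover binding that never happened, and the red color demonstrates only delivery.

Reorder it HPLC-purified with Cy3 on the 5′ spacer end, an unmodified repeat and a free 3′ hydroxyl. That placement should give better contrast than your plain guide. You may also put 2′-O-methyl phosphorothioate on the three terminal spacer nucleotides. Don't carry "5′" over to RfxCas13d, whose spacer is at the 3′ end.

Premix roughly 8.4 µM guide with 5.6 µM protein and inject about 1 nL per one-cell embryo. Run the new guide beside your old two and a non-targeting control, since this failure is not well characterized across guides and its mechanism is unproven. Once GFP puncta agree with FISH, extract their intensities, leaving out nucleolar aggregates, and fit burst durations to those new traces.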